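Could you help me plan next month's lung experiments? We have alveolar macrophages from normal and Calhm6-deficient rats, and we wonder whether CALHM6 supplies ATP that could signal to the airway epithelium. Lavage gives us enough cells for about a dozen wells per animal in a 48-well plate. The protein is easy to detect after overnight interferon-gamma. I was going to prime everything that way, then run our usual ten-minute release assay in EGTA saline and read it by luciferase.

I would replace the EGTA step, since it could make your genotypes look identical even if CALHM6 matters. It suits CALHM1, whereas CALHM6 does not respond detectably, most likely because it needs recruiting from inside the cell first.

1. Skip the priming and plate roughly 150,000 cells per well. Mouse macrophages make the protein within two hours of stimulation, and collection from primed cells is untested.
2. Keep them in their usual medium, with calcium and magnesium present.
3. Add ARL 67156 to 1 mM everywhere to preserve ATP. At once, give half the wells of each genotype poly(I:C) at 50 µg/ml plus LPS at 100 ng/ml.
4. Allow three hours at 37°C with no rinsing or feeding, because the signal needs time to collect.
5. Read supernatants against medium-matched nanomolar standards. Your estimate is the stimulated-minus-unstimulated difference in normal cells, less that difference in deficient cells.

I am extrapolating from sparse mouse evidence, so spend your first rat preparations on a time course. Include an ATP recovery control and measure LDH, since a few ruptured cells could imitate release.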